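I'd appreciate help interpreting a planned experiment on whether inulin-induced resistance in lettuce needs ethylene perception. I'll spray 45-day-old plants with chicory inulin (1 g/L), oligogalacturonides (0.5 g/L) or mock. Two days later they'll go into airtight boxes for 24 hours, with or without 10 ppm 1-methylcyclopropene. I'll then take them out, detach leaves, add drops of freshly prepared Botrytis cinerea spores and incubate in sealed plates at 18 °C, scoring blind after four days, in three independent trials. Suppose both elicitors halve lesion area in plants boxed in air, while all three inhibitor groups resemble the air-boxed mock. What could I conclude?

Let's draw the timeline: elicitor on day zero, inhibitor from day two to three, then fungus until day seven. Could 1-methylcyclopropene act on Botrytis itself? We add fresh spores only after the plants leave the boxes, and unbound gas escapes quickly from thin leaves, so the fungus meets traces at most. We also have the inhibitor-treated mock, whose lesions match the air-boxed mock. A direct effect large enough to erase a twofold difference should show up there, so we can set that aside.

Next, we are borrowing a treatment developed for harvested fruit and ornamentals. It relies on gas reaching the receptors, binding tightly, and those receptors being replaced slowly. Lettuce leaves have stomata, short diffusion paths and the same conserved receptor family, and 10 ppm for 24 hours is a generous exposure. Growing leaves could make new receptors during the four-day assay, but that recovery would tend to restore protection. Since we see protection disappear, the block evidently lasted long enough.

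What about sealing whole plants in a box? Humidity and carbon dioxide will change, and ethylene may accumulate. But our air controls are boxed too, and both elicitors still halve lesions there, so enclosure does not explain the loss. The unchanged mock lesions also argue against the inhibitor simply making all leaves more susceptible.

We can therefore reasonably conclude that protection by both inulin and oligogalacturonides requires ethylene perception under these conditions, while basal resistance is not detectably altered by the treatment. Because we block the receptors two days after spraying, the requirement lies in maintaining or expressing the induced resistance around the time of infection. The experiment leaves open whether ethylene also takes part in the initial response to the spray, but it supports the dependence you set out to test.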